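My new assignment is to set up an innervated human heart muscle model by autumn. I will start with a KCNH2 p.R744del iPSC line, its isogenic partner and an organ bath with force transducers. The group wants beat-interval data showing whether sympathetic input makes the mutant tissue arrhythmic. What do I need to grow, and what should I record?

The stimulus matters most. With this variant in muscle and organoid, isoprenaline only quickens the beat, while nicotine under atropine makes it irregular. I must plan for both.

I'll allow twelve weeks plus cardiomyocyte preparation. Each organoid starts as 250,000 iPSCs in 50 µL of 1 mg/mL collagen, under stem-cell medium with 10 µM Y-27632 and 10 ng/mL FGF2. Then I switch to Neurobasal-A with B27, N2 and ascorbate, adding 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT until day 5. I also need 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on days 3–15, 10 ng/mL FGF2 on days 10–15, 5 ng/mL TGFβ1 on days 10–28 and 2.5 µM DAPT on days 15–28.

Day-40 organoids go into four-week rings (80:20 cardiomyocytes to fibroblasts) for six weeks in 1:1 neural and cardiac media. I'll make all-mutant and all-control tissues, plus mutant organoids on control muscle, where this variant gives milder irregularity. Some mutant rings will stay neuron-free. I'll grow extras to cover roughly 30% nonresponders.

With calcium set for half-maximal force, I'll take baselines, then apply 30 µM nicotine under 100 nM atropine, and 1 µM isoprenaline separately. I'll compare interval standard deviations over the first 30 seconds with baseline and across genotypes. Since rate affects variability, I'll also look for extra beats.

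For coupling, I need the nicotine challenge to accelerate innervated controls and propranolol to reverse that. Direct drug action remains possible, so the neuron-free mutants get that challenge too, each judged against its own resting irregularity.

I won't report a negative from isoprenaline alone. If only innervated mutants given nicotine turn irregular, neurons stay in our model.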